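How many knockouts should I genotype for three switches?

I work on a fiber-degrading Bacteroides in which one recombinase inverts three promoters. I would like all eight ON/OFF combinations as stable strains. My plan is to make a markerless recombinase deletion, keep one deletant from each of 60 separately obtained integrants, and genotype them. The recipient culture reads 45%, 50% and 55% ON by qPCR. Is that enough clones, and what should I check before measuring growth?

Go ahead and collect one deletant per integrant, because independent clones are what let you sample the variety in your culture.

This approach runs into trouble when a promoter sits mostly in one orientation. Deletion freezes that skew, and the remedy is to return the recombinase on a replicating plasmid and then cure it. All three of your promoters are near half ON, so those extra steps should be unnecessary.

1. Size the screen. Assuming independent switches, your rarest combination has frequency p = 0.45 × 0.50 × 0.45, or about 0.10. Finding it with 95% probability takes n = ln(0.05)/ln(1 − p), or about 30 clones. To cover all eight together, conservatively replace 0.05 with 0.05/8, which gives about 50. Your 60 should be enough.

2. Resolve each integrant separately. Confirm by PCR that the intact recombinase gene and the vector are gone.

3. Run orientation PCR for all three promoters, with wild type as a control that should give both products.

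4. Restreak and save several independent isolates per combination. You may need additional deletants to get replicates of every type. If a combination never appears, install the missing orientation by allelic exchange.

5. Passage the isolates and type them again. Each promoter should retain one orientation. If both reappear in a pure clone, another recombinase may act on those sites.

6. Sequence each switch. The number of inverted repeats between promoter and gene can differ, and extra repeats have been linked to lower transcription.

7. Measure transcripts from all three loci in all eight backgrounds. The state of one locus can strongly affect expression from another, so ON does not always mean the same level.

8. Let cultures stand and look for settling before you compare optical densities. A combination that clumps can look like a poor grower.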